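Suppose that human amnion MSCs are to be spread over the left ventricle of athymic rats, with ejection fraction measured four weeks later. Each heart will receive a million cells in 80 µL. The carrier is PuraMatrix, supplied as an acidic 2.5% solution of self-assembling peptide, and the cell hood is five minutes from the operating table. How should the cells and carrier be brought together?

The carrier has two jobs, keeping cells alive and setting on a moving surface, and one variable, pH, bears on both. Whenever an adjustment made for the cargo also triggers the carrier, it may spend in the tube the assembly that was needed on the tissue. Breaking up the product probably does not give that capacity back.

Here, adding NaOH to reach pH 7 produces compact aggregates and raises cell death within ten minutes, possibly because of the aggregates themselves. Sonicating them rescues viability and yields a material that passes a tilt test, but almost none remains on the heart after an hour. An unchanged ejection fraction would then be blamed on the cells.

The peptide should therefore be left unneutralized. It could not be guessed that MSCs tolerate the resulting pH 4–5 for an hour, but they do. Concentration is the thing to control, because gels below 0.8% hold poorly and those at 1.2% or more harm cells. For 0.9%, the stock volume is 80 × 0.9 ÷ 2.5, or 29 µL. Sonicate the stock, and bring this amount to 40 µL at about 10% sucrose. Carry the cells separately in 40 µL HBSS, mix gently beside the open chest, and apply drop by drop. Verify with labeled cells that the coat survives an hour in a closed chest.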